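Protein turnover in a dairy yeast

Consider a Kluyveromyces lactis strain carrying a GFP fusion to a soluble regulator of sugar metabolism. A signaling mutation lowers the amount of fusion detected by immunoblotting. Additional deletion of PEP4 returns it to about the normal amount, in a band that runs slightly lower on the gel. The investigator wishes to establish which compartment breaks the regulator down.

The lower band position is the important clue, since it suggests that the rescued protein is modified differently. Vacuolar proteolysis supplies amino acids, and its loss may change nutrient signaling enough to prevent a destabilizing phosphorylation. Abundance could then recover without the regulator ever visiting the vacuole. This mechanism remains conjectural, so each protein needs three checks.

The first concerns modification. Treat extracts with phosphatase and run them beside untreated samples. If the mobility difference disappears, it reflects phosphorylation, and an upstream effect becomes plausible.

The second, which carries most weight, concerns location. Measure GFP inside and outside CMAC-stained vacuoles in wild-type, single-mutant and double-mutant cells. True cargo builds up within a vacuole that cannot digest it.

The third concerns delivery while proteases are active. The signaling mutant should show luminal fluorescence and a larger proportion of protease-resistant free GFP, at about 27 kDa. A tagged, endocytosed transporter provides a positive control.

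Vacuolar accumulation together with Pep4-dependent GFP release justifies assigning the compartment. Cytoplasmic recovery establishes only a dependence on Pep4.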